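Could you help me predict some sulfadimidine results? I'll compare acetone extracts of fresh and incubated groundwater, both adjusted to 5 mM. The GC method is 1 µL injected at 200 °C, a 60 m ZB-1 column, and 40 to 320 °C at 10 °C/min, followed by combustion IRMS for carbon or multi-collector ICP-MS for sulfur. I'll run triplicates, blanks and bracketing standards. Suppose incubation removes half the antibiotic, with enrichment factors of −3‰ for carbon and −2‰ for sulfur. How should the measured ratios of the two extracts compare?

Negative enrichment factors mean that lighter molecules react faster, leaving the remaining sulfadimidine heavier. With half remaining, the Rayleigh shift is approximately ε × ln(0.5). Adjusting the extracts to 5 mM does not alter their isotope ratios.

Could breakdown in the injector distort the comparison? Residence at 200 °C is brief, so extensive decomposition is unlikely. Both extracts also enter in the same solvent, at the same concentration and under the same conditions, so a reproducible loss would offset both similarly and largely cancel in the difference. To change the answer, the loss would have to be substantial, fractionating and different between extracts. Nothing here suggests that, and your triplicates and bracketing standards will reveal scatter or drift.

Expect the incubated extract to be about 2.1‰ higher in δ13C and 1.4‰ higher in δ34S than the fresh extract, with similar peak sizes. Both shifts should be resolvable at a typical precision of a few tenths of a per mil.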